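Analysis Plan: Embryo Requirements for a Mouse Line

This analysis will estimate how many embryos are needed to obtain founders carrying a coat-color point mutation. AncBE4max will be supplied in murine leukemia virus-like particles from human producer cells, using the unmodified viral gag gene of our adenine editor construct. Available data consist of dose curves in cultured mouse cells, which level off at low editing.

We will test packaging before fixing numbers, because native Gag codons can restrict editor supply and inflate the embryo requirement. We will human-codon-optimize only the fusion's Gag, preserving its protein sequence and the helper. Parallel native and recoded batches will be compared for editor-to-p30 ratio by ELISA and for editing at matched doses across several sites. If both improve, we will adopt the recoded version. Embryo editing may remain low and evidence there is sparse, so an embryo pilot will supply the rate. Required embryos will equal desired founders divided by founders obtained per treated embryo.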